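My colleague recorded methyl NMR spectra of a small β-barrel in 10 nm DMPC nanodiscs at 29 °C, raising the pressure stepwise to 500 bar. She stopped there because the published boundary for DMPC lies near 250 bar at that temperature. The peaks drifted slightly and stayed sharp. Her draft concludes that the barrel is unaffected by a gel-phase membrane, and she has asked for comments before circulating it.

Sharp, gently drifting peaks are what compression in a still-fluid disc ordinarily produces. An embedded barrel can lower the effective melting temperature about 10 °C, adding 600–650 bar and placing her midpoint near 850–900 bar. She probably stopped too soon. Because the shift depends on the protein, she should follow this sample's acyl-chain intensity through its sigmoidal drop, cooling to 25 °C if pressure is limited, and reassess the methyls beyond it. Any revised claim should concern outer-lipid gelation, as simulations suggest that the two shells adjoining the protein remain largely disordered.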